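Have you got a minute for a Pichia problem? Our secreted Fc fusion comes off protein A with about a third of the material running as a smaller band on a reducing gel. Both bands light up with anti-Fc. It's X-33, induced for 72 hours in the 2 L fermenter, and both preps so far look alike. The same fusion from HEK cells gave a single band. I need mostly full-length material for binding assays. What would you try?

It sounds like a Pichia protease is clipping near the linker or hinge, leaving the Fc intact. I'd try these in order:

1. Run PNGase F treated material beside the treated HEK protein. If your two bands merge, it's N-glycosylation. Otherwise, identify the cut by N-terminal sequencing or mass spectrometry.
2. Blot 24, 48 and 72 hour supernatants. If clipping increases, harvest earlier and induce at 20 to 22 °C, pH 6 to 6.5, with 1% casamino acids.
3. If the proportion stays constant, suspect cleavage during secretion, and mutate any Kex2-like dibasic site at the cut. Protease-deficient SMD1168 only helps with vacuolar proteases.

For now, polish by ion exchange or size exclusion, checking fractions on reducing gels because clipped and intact chains can pair. If you only need a few milligrams, use HEK.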